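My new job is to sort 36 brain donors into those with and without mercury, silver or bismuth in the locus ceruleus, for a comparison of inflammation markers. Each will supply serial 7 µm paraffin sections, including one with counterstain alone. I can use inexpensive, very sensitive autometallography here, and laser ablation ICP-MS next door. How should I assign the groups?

Mistaking neuromelanin for grains is the obvious fear, but the counterstain-only sections give me the comparison I need.

The harder part is that "without" covers every chemical form, while a detector may favour just one. Differences in form then masquerade as differences in amount. Two-antibody protein assays show a similar pattern: calibrated on one variant, they can substantially underread its relative, possibly because capture alters the detection site.

Autometallography favours reactive inorganic deposits, and ablation measures the element regardless. If I sorted by stain, I'd put metal-bearing donors among my controls and could blur a real difference in inflammation.

The evidence is slim, but half or more of stain-negative cases can be expected to map positive, most often for silver, probably because the stain can't develop that form. Sparse deposits can also stain while escaping ablation, so neither is a safe first filter. I'll stain all 36 and map silver-107, mercury-201 and bismuth-209 on adjacent sections from the same side, scoring independently. Only double negatives will enter my "metal undetected" group. For double positives, the maps merely suggest what the grains contain. Before naming silver, I'll pretreat another section with potassium cyanide, following our safety procedure, and see whether staining is lost.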